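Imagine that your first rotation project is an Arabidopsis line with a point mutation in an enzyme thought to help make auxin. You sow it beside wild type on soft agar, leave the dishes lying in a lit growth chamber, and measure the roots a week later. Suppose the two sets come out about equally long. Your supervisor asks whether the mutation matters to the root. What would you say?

You should say that it is too early to tell. The mutant wei8-1 is mildly short of auxin, and it would pass that same test. But stand it on firmer agar and take it from darkness into light, and its roots wander and their meristems break down, at least partly for lack of auxin. Wild type does fine. Your mutant might reveal itself in the same way.

So pour Murashige and Skoog plates with ten grams per litre of sucrose and ten of agar. Sow rows of your line, wild type and wei8, using seed chilled for three days, and give them two hours of light. Now keep the plates on edge at 22 degrees, for three days in the dark and four in continuous light. Measure how far each tip lies below the root base and divide by root length. Then stain with propidium iodide and count the degenerated meristems.

A normal result counts only when wei8 is visibly abnormal, and it leaves room for a subtler deficit. Ask your supervisor for another two weeks, and set up the vertical plates.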